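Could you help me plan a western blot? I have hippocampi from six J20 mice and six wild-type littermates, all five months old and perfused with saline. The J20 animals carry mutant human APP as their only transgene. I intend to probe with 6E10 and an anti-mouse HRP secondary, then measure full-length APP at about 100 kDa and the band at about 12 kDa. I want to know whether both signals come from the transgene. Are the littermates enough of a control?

Yes, they are. Extra care is needed when mice express human tau, because hippocampus from PS19 tau mice gives a 6E10 band near 55 kDa despite having no human APP. The antibody probably binds human tau, although detection of mouse IgG heavy chain by the secondary has not been excluded. Your animals have no human tau, and heavy chain runs well away from both of your bands, so neither explanation applies to this measurement.

You can follow the usual procedure:

1. Extract all twelve hippocampi in the same cold buffer with protease inhibitors, and clear the lysates identically.
2. Measure protein concentration. Run a short dilution series of one J20 sample to choose a load within the linear range of detection.
3. Load equal protein from each mouse, with both genotypes on every gel. Include a ladder, and use a gel that resolves both sizes, such as a 10–20% Tris-tricine gradient.
4. Transfer to a membrane with 0.2 µm pores, which helps retain small proteins, and record a total-protein stain.
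5. Block, incubate with 6E10, wash, apply the secondary and wash again, using your normal dilutions.
6. Take several unsaturated exposures. The two bands may need different times, but compare genotypes at the same exposure for each band.
7. Measure the bands separately, subtract local background, and divide by the total-protein signal for the lane. Treat each mouse as one replicate.
8. Compare each J20 band with the same position in the littermate lanes.

Describe the smaller band as transgene-derived, since 6E10 recognizes APP fragments as well as Aβ. That is all your question requires, and you have no need to obtain tau-only tissue. If the 100 and 12 kDa bands are present in J20 and absent from wild-type, assign both to the APP transgene.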